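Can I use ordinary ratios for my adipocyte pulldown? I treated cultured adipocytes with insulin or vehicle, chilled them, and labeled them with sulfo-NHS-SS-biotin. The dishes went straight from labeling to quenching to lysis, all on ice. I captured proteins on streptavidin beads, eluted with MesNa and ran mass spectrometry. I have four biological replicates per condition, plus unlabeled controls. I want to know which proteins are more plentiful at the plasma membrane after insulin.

Streptavidin beads collect biotinylated proteins regardless of where they sat in the cell. That causes trouble in endocytosis experiments, where labeled cells are warmed and then stripped with MesNa, and everything still labeled is assumed to be inside. Surface label that escapes stripping, from under 0.1% to roughly 2%, then passes for uptake. In that setting, you would measure uptake beside a never-warmed, stripped control. If the remainder mattered, you would cover it with free streptavidin on intact cells, wash before lysis, and subtract a matched control for each peptide. Support for that block is limited and experience differs among labs, so it needs testing locally.

Your dishes, however, stayed on ice from labeling to lysis, and MesNa served only to elute the beads. Surface label is the very signal you want, and covering it would erase your measurement. Go ahead with the ordinary analysis.

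1. Compare labeled samples with the unlabeled controls, and remove proteins that are not clearly enriched, because they probably stick to the beads without the label.
2. Keep proteins quantified in most replicates of at least one condition. List those found in only one condition separately, since their ratios are unreliable.
3. Log-transform the intensities and normalize for loading, checking that replicates agree.
4. For each protein, subtract the mean log2 intensity with vehicle from the mean with insulin.
5. Test the differences with a moderated t-test and control the false discovery rate.
6. Confirm that plasma membrane proteins are strongly enriched. Plentiful cytosolic proteins would suggest that damaged cells let the reagent in.

Report the ratios as changes in labeled surface abundance. An increase could come from faster delivery or slower removal, and these data do not distinguish the two, but your question does not require them to.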